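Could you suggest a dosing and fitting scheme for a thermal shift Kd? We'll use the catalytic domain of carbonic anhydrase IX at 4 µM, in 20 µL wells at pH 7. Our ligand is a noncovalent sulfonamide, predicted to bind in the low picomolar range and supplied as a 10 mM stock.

With binding that strong, you can't assume that equilibrium holds throughout a temperature ramp. Partners that rarely separate may not readjust in time. That is possibly why such sulfonamides can raise this enzyme's Tm up to one equivalent and then no further, against the theory. Fit that plateau and you'll undersell your compound, perhaps by an order of magnitude.

Establish the active protein concentration, then crowd your doses between 2 and 8 µM, with a few much higher. If Tm continues upward, use them all. If it stalls at 1:1, pin a ligand-depletion model to the ligand-free Tm and the first saturated point, and just display the others.

The evidence for this is thin, so also titrate at pH 5 to loosen binding, using unfolding parameters for that buffer. Calculate intrinsic Kd from each run with the sulfonamide and zinc-water pKa values, and look for agreement within roughly twofold. Without it, call the number unconfirmed.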